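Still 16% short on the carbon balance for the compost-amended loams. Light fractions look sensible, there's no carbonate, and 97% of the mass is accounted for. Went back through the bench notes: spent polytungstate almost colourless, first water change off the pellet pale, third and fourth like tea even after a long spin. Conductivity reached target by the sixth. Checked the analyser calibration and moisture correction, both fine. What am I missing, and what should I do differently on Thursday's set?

The missing carbon most likely went out with the tea-coloured rinses. Concentrated polytungstate is salty and acidic, which keeps organic matter flocculated. As it washes out, the sodium-loaded pellet releases dissolved and colloidal organic matter, and compost-amended soils have plenty. That would explain why the colour appeared late and survived spinning, and why you can lose 16% of the carbon with only 3% of the mass.

On Thursday, leave the pellets unwashed and rinse only the light fractions. Aspirate all the liquid you can, dry at about 50 °C, then weigh and grind each pellet with its salt. Multiply measured carbon by that mass over starting dry soil mass, and the salt cancels, though mass recovery may exceed 100%. Tell the analyser operator, and check the powder for C and N first, as standard polytungstate can inflate nitrogen.

To confirm the loss, wash a few duplicates as before and keep every rinse, including those from the light fractions. Pool them by sample, record the volume, refrigerate, and measure TOC on a well-mixed, unfiltered aliquot against a procedural blank. Keep the spent polytungstate separately and check it diluted, since colourless doesn't mean carbon-free. For a 10 g sample at 3% carbon, you are looking for about 48 mg. Without a TOC analyser, freeze-dry an aliquot, then weigh and combust the residue.

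If you must wash them all, use a small, fixed number of rinses and report their carbon as its own mobilised fraction. Dilute CaCl2 can limit dispersion, but it precipitates with leftover tungstate, so keep to water.

If the gap remains, rerun finely milled bulk soil in triplicate, because a few compost fragments can inflate the starting figure, and check for light material left on the filters.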